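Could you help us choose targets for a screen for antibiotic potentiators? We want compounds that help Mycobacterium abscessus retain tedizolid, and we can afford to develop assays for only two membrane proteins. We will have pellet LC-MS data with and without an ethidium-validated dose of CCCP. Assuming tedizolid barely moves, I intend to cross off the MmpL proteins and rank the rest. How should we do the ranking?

Include the MmpL proteins, or you could discard a useful target. With linezolid in this species, CCCP can show nothing despite raising ethidium, while depleting an MmpL protein raises the drug. Tedizolid needs its own check, so enter a flat reading only as "no detectable CCCP effect".

One workable basis for ranking is to deplete each candidate by CRISPR interference and divide its density-normalized tedizolid level by that of undepleted cells. Then remeasure after guide-resistant complementation. This won't establish direct transport, but it addresses retention. Fund the two targets with the clearest increases that complementation reverses.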